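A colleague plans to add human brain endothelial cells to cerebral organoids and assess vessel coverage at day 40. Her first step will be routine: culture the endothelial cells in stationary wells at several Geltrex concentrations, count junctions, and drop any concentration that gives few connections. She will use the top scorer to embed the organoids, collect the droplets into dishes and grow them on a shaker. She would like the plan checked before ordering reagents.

I would change the selection step. It will probably eliminate 80% Geltrex, where endothelial cells alone barely connect, although organoids embedded with those cells at 80% develop surface networks. My own suspicion is that the gel, as it breaks down, brings the cells onto the tissue.

Her wells also cannot show whether a droplet will survive. On organoids, 60% generally gives more branching, but those droplets break easily during collection and shaking. At 95%, vessels are wider, sparser and discontinuous. That makes 80% a serviceable starting point, even if some other value could prove better.

I suggest this procedure:

1. On day 8, combine 20 µL of cold Geltrex with 5 µL of cold suspension holding 50,000 endothelial cells for each organoid.
2. Embed the organoid and let the droplet set at 37°C for 30 minutes.
3. Feed with endothelial and organoid media mixed 1:7, plus 50 ng/mL VEGF.
4. Shake at about 85 rpm from day 11 until day 40.

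The effort intended for the wells should go into three groups of about ten organoids: 80% with cells, 60% with the same cell dose, and 80% without added cells, all in the same medium. She should tally broken droplets through collection and shaking, since her gel lot, hands and shaker could move the point at which they fail. At day 40 she should stain for CD31.

The third group shows what her added cells contribute. Some stem cell lines form networks unaided, while others form few. The concentration ranking above applies to a line that makes its own networks and need not carry over to hers.

My recommendation is to proceed at 80% whatever the junction counts say, and to adopt 60% only if it both survives her handling and improves the networks on organoids.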